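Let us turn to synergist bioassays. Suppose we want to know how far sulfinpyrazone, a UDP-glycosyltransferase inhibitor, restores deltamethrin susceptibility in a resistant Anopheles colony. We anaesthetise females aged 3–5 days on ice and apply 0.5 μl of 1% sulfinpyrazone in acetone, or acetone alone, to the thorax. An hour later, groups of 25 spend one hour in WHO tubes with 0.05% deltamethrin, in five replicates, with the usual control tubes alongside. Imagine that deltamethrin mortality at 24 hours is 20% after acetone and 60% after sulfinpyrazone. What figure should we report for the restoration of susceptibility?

The arithmetic tempts me to report 40 percentage points, or half of the mosquitoes that would otherwise have survived. How could that be wrong with healthy controls? The extra deaths might come from the pretreatment itself. Untreated or acetone-treated mosquitoes in control tubes cover handling, chilling and solvent, but no group is specified that receives sulfinpyrazone without deltamethrin.

The dose is 5 μg on an insect weighing roughly 1–2 mg, or several grams per kilogram. Even with partial absorption, I cannot assume that is harmless. If it killed 25% alone, independent action would give 40% combined mortality, accounting for half the gain. If it killed 50%, I would expect 1 − (0.8 × 0.5) = 60%, with no synergy at all. Appreciable toxicity is plausible, though its size needs measuring.

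I would therefore report only that mortality rose from 20% to 60%, and withhold a restoration figure until sulfinpyrazone-treated mosquitoes have been run concurrently in insecticide-free tubes. If their mortality is s, the corrected combined mortality is (0.60 − s)/(1 − s), to be compared with 20%. Only if s is negligible does a partial restoration of 40 points stand. Above about 20%, I would lower the dose and repeat.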